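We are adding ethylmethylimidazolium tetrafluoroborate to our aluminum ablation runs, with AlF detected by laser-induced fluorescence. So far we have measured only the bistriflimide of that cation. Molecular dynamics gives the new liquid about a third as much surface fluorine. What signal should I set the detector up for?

Set it up for roughly the signal you already see. Tetrafluoroborate produces about as much AlF as bistriflimide despite exposing much less fluorine, so tripling the gain could overload your detection. With ablated aluminum, yields can differ more than tenfold between anions, and simulated exposure does not reliably even rank them. Each anion needs its own measured response.

Use 0.9–1.3 times your reference as a starting range. It rests on a single apparatus, so confirm it by alternating both liquids at the same fluence and comparing delay-integrated signals, excluding late wall-scattered AlF.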